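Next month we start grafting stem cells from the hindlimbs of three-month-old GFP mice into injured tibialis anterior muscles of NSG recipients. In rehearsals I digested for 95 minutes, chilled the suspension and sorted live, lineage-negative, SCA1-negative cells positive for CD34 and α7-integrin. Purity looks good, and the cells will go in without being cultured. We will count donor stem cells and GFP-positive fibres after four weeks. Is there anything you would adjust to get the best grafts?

Keep your gates, but protect the cells during digestion. Well before your 95 minutes are up, p38 and JNK are active and eroding their ability to survive and engraft. Good purity will not reveal this, and later chilling will not repair it.

1. Prepare buffers that morning with 10 µM SB202190 plus 2.5 µM SP600125. Use these concentrations for mincing, digestion, red cell lysis, staining, sorting and collection. Harvest and wash in one-tenth strength.
2. Digest for 20 minutes at 37 °C in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, swirling every 10 minutes.
3. Let the tissue sink and pipette the upper phase into ice-cold HBSS/BSA with full-strength inhibitors.
4. Give the remainder fresh solution for just 20 more minutes, then pool, filter and continue to your sort.

Support for better grafts comes from few animals, and shortening alone has not been tested for engraftment. Rehearse once alongside DMSO alone, expecting the inhibitors to give brighter CD34, higher viability and less phospho-HSP27 and phospho-c-JUN.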